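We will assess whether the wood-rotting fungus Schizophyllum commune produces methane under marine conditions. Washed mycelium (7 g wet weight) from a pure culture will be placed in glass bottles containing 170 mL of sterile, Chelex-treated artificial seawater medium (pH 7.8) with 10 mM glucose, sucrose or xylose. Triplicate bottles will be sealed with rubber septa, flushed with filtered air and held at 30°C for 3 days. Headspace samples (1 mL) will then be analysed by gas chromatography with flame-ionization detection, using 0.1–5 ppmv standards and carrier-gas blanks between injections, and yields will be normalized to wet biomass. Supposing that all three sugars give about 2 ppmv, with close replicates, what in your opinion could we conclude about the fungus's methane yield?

My first thought is to ask how much methane the bottles contain before the fungus does anything. They are flushed with air, which holds about 2 ppmv methane, and filtering removes particles and microbes but leaves that gas untouched. The starting concentration is therefore about the same as the supposed result.

Would the checks reveal this? Carrier-gas blanks show that the instrument is free of carryover, and the standards show that it reads correctly, but neither measures the starting headspace. Close agreement across replicates and three different sugars is just what I would expect from a shared air supply.

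If I assume a 100 mL headspace, 2 ppmv is roughly 8 nmol. Dividing by 7 g would give an apparent yield of about 1 nmol per gram, all of which the air could explain. Dissolved methane would not hide much, since it would be only a few percent of the total.

I also wonder about oxygen. That headspace holds roughly 0.8 mmol, while fully oxidizing the glucose would take about 10 mmol. The bottles could well turn hypoxic, which limits the conditions tested but does not make the methane fungal.

I would conclude that no methane production has been demonstrated, and that the net yield is probably zero or too small to resolve. The sugars cannot be ranked, and trace production remains possible. I would repeat with methane-free synthetic air, time-zero samples, and uninoculated and killed-mycelium bottles, while monitoring oxygen. Only the increase above those controls should be normalized to biomass.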